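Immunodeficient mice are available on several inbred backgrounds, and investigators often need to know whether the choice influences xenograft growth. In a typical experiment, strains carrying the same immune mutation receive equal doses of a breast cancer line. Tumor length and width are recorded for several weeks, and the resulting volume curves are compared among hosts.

The unstated detail here is where the cells go. A single breast line may reveal differences among Rag1-null strains only beneath the skin, while revealing a host stromal gene's effect only in the mammary fat pad. How widely this holds is uncertain, so test each line at both sites.

Randomize animals within each strain to flank or fat pad, holding sex, age and cell preparation constant. Test the strain-by-site interaction on log volume, and report each site's strain ratios with confidence intervals. Equal growth at one location does not establish equal growth at the other.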